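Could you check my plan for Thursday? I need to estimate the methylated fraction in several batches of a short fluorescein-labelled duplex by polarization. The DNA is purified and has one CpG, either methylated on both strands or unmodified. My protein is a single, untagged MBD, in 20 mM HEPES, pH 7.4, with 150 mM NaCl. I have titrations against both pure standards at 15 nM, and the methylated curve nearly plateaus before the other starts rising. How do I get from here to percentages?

A hasty answer would send you off to raise the salt, weakening binding that is already selective. That advice belongs to constructs such as GST with three tandem MBD1 domains, whose extra domains probably strengthen nonspecific electrostatic binding. Without competitor DNA, that fusion shows essentially no methylation preference at 150 mM NaCl. Separating fully methylated from hemimethylated DNA with it calls for about 400 mM NaCl and 1.5 µM protein.

You have one domain, and your standards separate, so keep your buffer.

1. Fit both dissociation constants from your titrations.
2. Use protein near √(Kweak × Ktight), keeping it in excess over the DNA.
3. Prepare standards containing 0, 25, 50, 75 and 100% methylated duplex, each at 15 nM total.
4. Dilute your batches to match, and read everything after 10–15 minutes.
5. Confirm that the standards form a line, and interpolate your percentages.

Salt effects are not consistent between laboratories, so let that calibration be your check. Revisit the buffer if you ever change the construct.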